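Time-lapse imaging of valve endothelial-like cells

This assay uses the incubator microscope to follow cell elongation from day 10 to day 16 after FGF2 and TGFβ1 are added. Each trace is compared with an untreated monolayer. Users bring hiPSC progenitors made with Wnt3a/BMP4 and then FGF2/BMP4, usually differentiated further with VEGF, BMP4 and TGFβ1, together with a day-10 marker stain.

1. Specify cells from day 4 in E6 with 100 ng/mL VEGF alone. Including BMP4 and TGFβ1 can leave them turning mesenchymal spontaneously, which hides induction.
2. Keep reference wells at that dose throughout recording, because weaker doses have not been validated.
3. Accept batches only if untreated cells retain cobblestone shape, PECAM1 and nuclear NFATC1 on day 16. Low ACTA2 before imaging cannot establish stability.
4. Stain untreated wells over time for each new line, since evidence is limited and other labs report mixed outcomes.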